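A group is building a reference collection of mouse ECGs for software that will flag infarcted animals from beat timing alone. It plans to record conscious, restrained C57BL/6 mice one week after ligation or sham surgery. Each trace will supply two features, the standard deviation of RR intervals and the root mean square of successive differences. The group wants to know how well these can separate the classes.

Build the collection with C57BL/6 × 129 F1 hybrids, allowing for about half to die after ligation. The reason follows from how intervals vary. Autonomic modulation lifts variability to a baseline B, and infarction lowers it towards a residual F, similar in both backgrounds. The available separation is therefore B − F. Restrained C57BL/6 mice have B ≈ F, leaving almost nothing. Hybrids have B ≈ 3F to 4F, so the fractional fall, 1 − F/B, is around 70%. Evidence across laboratories is inconsistent, so measure B for both strains under your recording conditions before committing.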